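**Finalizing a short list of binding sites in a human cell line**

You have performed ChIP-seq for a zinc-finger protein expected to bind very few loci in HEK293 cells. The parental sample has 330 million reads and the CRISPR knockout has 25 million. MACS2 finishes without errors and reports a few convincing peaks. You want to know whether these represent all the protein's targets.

Reporting that list now could omit about half the detectable sites. When ChIP depth exceeds control depth roughly tenfold or more, MACS2's rescaling can miss peaks that actual subsampling recovers.

**Check.** From the BAM with duplicates retained, take five random tenths, about 33 million reads each. Use `samtools view -b -s 11.1`, changing the 11 each time. Call each against the knockout at q = 0.05 and compare with your original result. Do not assume a loss, since evidence beyond one factor and an early MACS2 is lacking.

**Fix.** If the tenths give more peaks, base your list on them. Assess completeness by calling them with `-p 0.001 --scale-to large --nomodel --extsize L`, taking L as the fragment length from strand cross-correlation. Apply irreproducible discovery rate analysis to each pair and accept peaks that consistently meet 0.01. Agreement with the stricter subset calls suggests that the list really is short. If they differ, test other depths.

**Verify.** Browse related genes for weak sites and report those separately. Confirm the list using an independent culture.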